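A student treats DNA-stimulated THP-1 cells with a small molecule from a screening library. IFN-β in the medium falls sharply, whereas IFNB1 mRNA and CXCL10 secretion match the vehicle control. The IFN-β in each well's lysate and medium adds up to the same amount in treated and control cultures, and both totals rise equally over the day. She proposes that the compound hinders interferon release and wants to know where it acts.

Question 1. What would a hasty diagnosis get wrong here?

Answer. It would blame failed translation merely because secreted interferon fell while its mRNA did not. That concern applies when the protein is unaccounted for, as in monocytes transfected with G-rich DNA. There, CXCL10 can escape a global shutdown and make stressed cells appear normal, so translation must be measured directly.

Question 2. Which observation settles the matter in her case?

Answer. Total IFN-β accumulates equally in both cultures. The protein missing from the medium is inside the cells, so they are still making it. A shutdown that silenced interferon would lower that total. Her reading is right, and it does not depend on CXCL10 as a sign of health.

Question 3. How should she proceed?

Answer. She should carry on with ordinary trafficking experiments, without needing polysome gradients. She can stain IFN-β alongside endoplasmic reticulum and Golgi markers, use brefeldin A as a retention control, and wash out the compound to see whether the stored interferon is released.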